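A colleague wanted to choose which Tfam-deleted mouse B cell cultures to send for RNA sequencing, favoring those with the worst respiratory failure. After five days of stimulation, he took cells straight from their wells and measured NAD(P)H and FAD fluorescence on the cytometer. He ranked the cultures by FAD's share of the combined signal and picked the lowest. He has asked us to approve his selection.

Hold the shipment and reselect using the oligomycin response. Prolonged mitochondrial DNA loss can leave NAD(P)H near its resting level, raising FAD/(NAD(P)H+FAD), so this ranking may discard the most impaired cultures. Equilibrate resting and stimulated cells, both mutant and control, for 45–60 minutes with and without glucose. Read them, add roughly 10 µM oligomycin, and follow NAD(P)H until it stabilizes. Shortlist cultures that combine a high ratio with almost no rise while controls respond. Because not every laboratory sees this reversal, verify the shortlist by oxygen consumption before sequencing.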